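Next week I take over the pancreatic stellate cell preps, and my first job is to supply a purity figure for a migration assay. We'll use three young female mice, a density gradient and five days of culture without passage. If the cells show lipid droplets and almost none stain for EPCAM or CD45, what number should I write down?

I can't get the number by subtraction. Cultures like ours include mesothelial cells, which generally lack both markers, so I would be counting them as stellate. Seeing droplets doesn't rule them out.

I need a marker for each population, which means GPM6A for mesothelium and SCA1 for fibroblasts, plus a mesothelial positive control. Any sort we run should require SCA1 on top of the retinoid-positive, F4/80-negative gate.

I'll seed a spare chamber slide, fix it on migration day, and write down each population's share of all nuclei.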